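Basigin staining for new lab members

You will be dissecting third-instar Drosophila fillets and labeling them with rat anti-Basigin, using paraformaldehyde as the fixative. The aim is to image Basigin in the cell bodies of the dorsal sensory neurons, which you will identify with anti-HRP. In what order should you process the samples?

Fix first, in the standard way. This antibody needs live application when the target is the epidermis, which can otherwise appear negative. Your target is sensory neurons, where fixing first works.

1. Treat fillets with 4% paraformaldehyde for 18 minutes at room temperature to preserve them, then rinse.
2. Permeabilize so antibodies can enter, trying 0.3% Tween-20 to begin with.
3. Add the primaries, omitting them from one fillet to reveal background.
4. Wash away unbound antibody, apply secondaries, wash again, and image the HRP-positive cell bodies.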